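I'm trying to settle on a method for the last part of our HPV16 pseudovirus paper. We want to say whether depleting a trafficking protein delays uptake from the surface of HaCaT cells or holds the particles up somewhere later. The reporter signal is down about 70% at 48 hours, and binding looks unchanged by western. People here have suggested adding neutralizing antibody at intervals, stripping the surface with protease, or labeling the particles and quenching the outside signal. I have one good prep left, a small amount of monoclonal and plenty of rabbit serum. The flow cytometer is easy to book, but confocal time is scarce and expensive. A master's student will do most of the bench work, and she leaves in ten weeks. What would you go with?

I'd pair timed addition of the rabbit serum, read by flow, with protease stripping. The serum follows infectious particles and uses little virus, but your uptake claim needs the stripping, because antibody escape can lag well behind internalization. Whether it does with your serum is uncertain.

1. Titrate the serum on cell-bound virus and keep to one fully neutralizing dilution.
2. Bind for an hour at 4°C, wash and warm, aiming for 20% positive controls.
3. Add serum at 0, 2, 4, 8, 12, 18 and 24 hours, since HPV uptake is slow, extending the series if escape is still rising. Read at 48 hours, including preimmune and no-serum controls.
4. Normalize each condition to its own no-serum signal, and run three repeats.

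Measure protease-protected L1 by western at two times, plus an unwarmed control to confirm complete stripping. Later escape with less protected L1 early on indicates delayed uptake, while equal protection suggests a later block, though the blot also counts noninfectious particles. Aliquot the prep now, and save the monoclonal for one confocal session if the block looks intracellular.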